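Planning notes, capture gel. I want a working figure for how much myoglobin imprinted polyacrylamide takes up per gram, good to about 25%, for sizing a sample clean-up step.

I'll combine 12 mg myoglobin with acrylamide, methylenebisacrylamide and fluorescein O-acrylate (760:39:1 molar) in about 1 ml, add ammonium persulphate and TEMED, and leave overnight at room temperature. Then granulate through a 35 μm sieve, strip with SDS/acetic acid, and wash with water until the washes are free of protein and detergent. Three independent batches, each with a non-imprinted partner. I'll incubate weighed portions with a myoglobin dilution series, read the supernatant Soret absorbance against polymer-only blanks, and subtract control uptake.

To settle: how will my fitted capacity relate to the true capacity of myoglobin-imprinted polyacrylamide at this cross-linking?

The gel I'm measuring contains fluorescein, so could the label distort the cavities enough to matter? It is one monomer in 800, roughly millimolar in the mix, and myoglobin with its contact layer occupies only a few percent of the volume. Most cavities should therefore have no dye in their walls, and any that do will still be shaped by many acrylamide contacts. Shifting capacity by 25% would need strong dye-protein association that also spoiled the site, which I have no reason to expect. Control subtraction covers general stickiness from the dye.

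My fitted capacity should match the imprint-specific capacity of unlabelled gel within the tolerance I need, so I'll use the three-batch mean for sizing.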